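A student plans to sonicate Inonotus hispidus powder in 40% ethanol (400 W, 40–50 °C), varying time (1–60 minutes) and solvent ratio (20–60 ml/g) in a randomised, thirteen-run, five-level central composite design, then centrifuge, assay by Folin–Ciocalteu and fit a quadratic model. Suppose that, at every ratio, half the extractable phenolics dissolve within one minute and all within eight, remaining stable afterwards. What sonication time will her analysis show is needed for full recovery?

I'll start with where her runs fall. A standard five-level design spanning 1–60 minutes puts them at about 1, 9.6, 30.5, 51.4 and 60 minutes. Only one run, at 1 minute, comes before extraction finishes. It gives 50% recovery and the other twelve give 100%.

If she ends up with the wrong time despite clean blanks, good standards and tight centre replicates, what could those checks have missed? They test the measurement, but none tests whether a parabola can describe a sharp rise followed by a plateau. Could the fit simply chase noise? A 50-point drop dwarfs the few percent of scatter I'd expect from the assay, so noise should be secondary. The wrong shape matters much more, because it distorts even perfect data.

To accommodate that single low point, the parabola has to spread the rise over much of the range. With the ratio at its centre, least squares gives roughly recovery = 100 + 8.8x − 9.4x², where x is the time minus 30.5 minutes, divided by 20.9. This predicts only about 80% at 8 minutes, reaches 100% near 30 minutes, and peaks at about 102% near 40 minutes. It then declines, which she might mistake for degradation.

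Would she notice? A confirmation run at 40 minutes would give 100%, agreeing nicely with the prediction. The residuals and lack-of-fit test could warn her, since the model predicts about 69% at 1 minute, but the confirmation cannot reveal that a much shorter time works equally well.

So I expect her analysis to point to about 40 minutes, roughly five times the eight actually needed. The raw yields near 10 minutes would already show the plateau. She should run a time course at, say, 0.5, 1, 2, 4, 6, 8, 12 and 20 minutes, fit a saturating curve, and choose the shortest time on the plateau.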